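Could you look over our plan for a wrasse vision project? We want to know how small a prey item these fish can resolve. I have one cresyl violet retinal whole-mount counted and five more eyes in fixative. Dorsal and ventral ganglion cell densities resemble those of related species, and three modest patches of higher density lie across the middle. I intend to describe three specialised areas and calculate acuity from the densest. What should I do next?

Go back to the slide and compare staining along the horizontal meridian with the periphery. Thick vitreous can cling hardest centrally, leaving cells too pale to count. A continuous streak then looks patchy, with a peak perhaps two to three times too low. Your dorsal and ventral counts would look normal either way.

Dark, widely spaced cells indicate real low density. Faint areas are missing data, and if they cross your patches or the gaps between them, prepare another retina.

1. Remove the vitreous without scraping the cell layer, recheck the centre and meridian, and record remnants.
2. Mount ganglion side up, dry overnight in formalin vapour, stain, and confirm even colour.
3. Count about 200 sites, aiming for a coefficient of error below 0.1, and resample the peak at half the grid size.
4. Calculate acuity as √D/(2a) cycles/degree, where D is peak cells/mm², a = arctan(1/f) in degrees, and f is 2.55 times the lens radius in millimetres.

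Describe three areas only if they recur in clean, evenly stained retinas.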